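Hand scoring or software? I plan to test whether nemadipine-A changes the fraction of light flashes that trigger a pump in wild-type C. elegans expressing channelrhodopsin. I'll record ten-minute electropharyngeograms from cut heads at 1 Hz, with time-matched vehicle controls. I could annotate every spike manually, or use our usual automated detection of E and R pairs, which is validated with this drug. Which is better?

Best answer: Cut heads might run down over ten minutes, but your time-matched controls account for that.

The software does ignore the tail of each event, and a readout like that conceals changes in when the event finishes. R is corpus repolarization, whereas the terminal bulb ends at the later r spike, so E-to-R can miss this drug lengthening paced wild-type pumps. Results differ across labs, and someone measuring duration should check r or grinder video.

That error requires a duration, however, and your analysis contains none. A triggered pump counts once, whenever its bulb relaxes, so marking r would leave your tally unchanged.

Use the software. Discard the first five flashes of each train, divide the number followed by an E and R pair by the number remaining, and compare those per-animal fractions between drug and vehicle.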